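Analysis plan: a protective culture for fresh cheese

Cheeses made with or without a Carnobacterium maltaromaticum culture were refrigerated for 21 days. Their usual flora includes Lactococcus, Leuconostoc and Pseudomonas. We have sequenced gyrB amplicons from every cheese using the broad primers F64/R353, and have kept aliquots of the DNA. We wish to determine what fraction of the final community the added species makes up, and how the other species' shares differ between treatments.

The endpoint for each species will be its combined gyrB and parE reads divided by all reads of those two genes in the cheese, with no halving. The primers also pick up parE in Firmicutes, and it accounts for most of the Carnobacterium signal. Restricting the analysis to gyrB would shrink the culture's count about 3- to 20-fold while leaving Pseudomonas untouched, so successful establishment could look like failure.

To obtain the counts, we will collect both genes from several genomes per species, trim and label them, and classify reads against the whole set. Identity thresholds will reflect variation within and between the reference species. We will inspect each species' parE fraction across cheeses and review large departures for sparse reads or wrong assignments. Any lineage counts will treat the genes separately.

Evidence for this approach in cheese is thin, so we will test a mock community and compare selected extracts by 16S sequencing and Carnobacterium qPCR. Conclusions will be semiquantitative, as Lactococcus may be overrepresented and Leuconostoc underrepresented even after summing.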